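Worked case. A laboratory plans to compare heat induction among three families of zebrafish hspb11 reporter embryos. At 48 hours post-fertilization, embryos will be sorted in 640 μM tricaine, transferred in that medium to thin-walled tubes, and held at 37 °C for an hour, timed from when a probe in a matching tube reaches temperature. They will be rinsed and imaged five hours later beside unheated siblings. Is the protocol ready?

Inadequate warming is the first concern for most readers, but the probe takes care of that. Less conspicuous is a handling aid that stays with the specimen during the event of interest. Such aids can act on living tissue without visibly harming it, so that a disturbed value passes for a natural one. Cell physiologists meet this when they deliver a light-sensitive calcium cage through an attached pipette. Calcium then travels more slowly along the cell, probably because fresh cage keeps arriving and binding it.

Here the lingering aid is the sorting anesthetic, and the tissue it quiets is the one expected to respond. Heated embryos will look like unheated ones, and three good families might be discarded.

Mild heat appears to induce this reporter by making muscle more active, rather than through temperature itself. Tricaine during the heating hour is enough to abolish the response, so the later rinse comes too late. Sort without anesthetic, and heat 20–30 embryos per family in plain medium with room to move. Confirm increased twitching. Anesthetize only at readout, 4–5 hours later, measure trunks in one orientation, and divide each family's heated mean by that of its identically handled, unheated siblings.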